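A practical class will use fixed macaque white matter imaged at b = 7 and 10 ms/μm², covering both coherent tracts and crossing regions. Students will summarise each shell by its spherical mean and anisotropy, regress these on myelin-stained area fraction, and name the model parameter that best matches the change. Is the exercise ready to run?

One tissue property is being examined while a related one varies freely, an arrangement that can let the omitted property dictate the answer. For that to happen, its contribution must tip the pattern towards a rival explanation. Regression on myelin dispersion is vulnerable because pure dispersion leaves the spherical mean fixed, so a little shift from density redirects the verdict to extra-axonal space replacing axons.

These students, though, are regressing on area fraction, which is density itself. The mean shift belongs to their predictor, and under these conditions myelin density tracks intra-axonal fraction with or without adjustment. The exercise can go ahead: fit an intercept and centred area fraction, score the candidates, and name the best match.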